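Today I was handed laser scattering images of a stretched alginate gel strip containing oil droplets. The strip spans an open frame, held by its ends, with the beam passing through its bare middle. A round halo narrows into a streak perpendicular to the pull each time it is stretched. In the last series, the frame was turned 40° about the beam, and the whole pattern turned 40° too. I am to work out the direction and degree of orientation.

Patterns like this arise because objects that are long in one direction spread light mainly at right angles to it. In a rheometer, glass plates or optics can add a similar streak, which would call for empty-cell images at several plate rotations. Here there are no plates, and the whole pattern turned with the strip while the optics stayed put. The streak belongs to the specimen, so I will analyze it unmasked.

I will convert radius r to q = (4π/λ)sin(θ/2), where θ = arctan(r/L), L is the screen distance and λ is the laser wavelength. Then I will choose one q band outside the beam stop and plot intensity against azimuth at each extension. I expect two peaks about 180° apart. The long axis lies 90° from them, and their widths let me compare how sharply the structure is oriented.

I can report micron-scale structure elongated along the pull, consistent with stretched droplets. I would need birefringence or X-ray data to say anything about the alginate chains.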